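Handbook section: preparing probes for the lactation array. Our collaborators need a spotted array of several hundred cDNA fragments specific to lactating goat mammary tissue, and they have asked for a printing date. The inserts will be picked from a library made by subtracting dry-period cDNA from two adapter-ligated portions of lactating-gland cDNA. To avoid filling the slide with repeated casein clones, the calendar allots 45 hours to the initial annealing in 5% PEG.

1. Raise PEG to 15% when pooling the portions, adding 2.5 µl of 55% stock per 10 µl without denaturing. After 45 hours, annealing has stalled, and unchanged buffer may yield too few two-adapter hybrids to amplify, leaving nothing to print.
2. Allow 24 further hours for those hybrids to form.
3. If PEG cannot be raised, cut the initial annealing to about 8 hours and budget for more redundant clones.
4. Confirm PCR product and marker enrichment before booking the printer, because workable timings vary with the material.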